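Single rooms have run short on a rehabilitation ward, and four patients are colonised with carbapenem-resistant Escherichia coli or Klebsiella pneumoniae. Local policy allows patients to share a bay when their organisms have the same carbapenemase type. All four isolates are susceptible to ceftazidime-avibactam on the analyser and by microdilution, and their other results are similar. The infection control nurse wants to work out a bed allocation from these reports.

Sharing requires matching enzymes, yet three different routes lead to these reports. The isolate may lack a metallo-β-lactamase, carry a broken gene for one, or make a functional one that underperforms in the low zinc of both tests. The proportions shift from one collection to another, so matching reports could put an NDM carrier beside a KPC carrier.

Hence, allocate beds only after carbapenemase PCR, including NDM, VIM and IMP, on all four isolates, regardless of species. For any carrying those genes, flag the MIC as unreliable, and suspect zinc only once EDTA-modified carbapenem inactivation shows an active enzyme.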